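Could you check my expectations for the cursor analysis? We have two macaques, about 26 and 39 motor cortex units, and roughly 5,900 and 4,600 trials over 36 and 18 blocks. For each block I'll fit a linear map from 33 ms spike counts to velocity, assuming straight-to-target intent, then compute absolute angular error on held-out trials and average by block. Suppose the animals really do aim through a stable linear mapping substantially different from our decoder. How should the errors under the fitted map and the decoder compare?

Let's start with what each map does to the same spikes. If the animal chooses activity that points at the target under its own mapping, a substantially different decoder will send that activity off course. Our regression looks for the linear readout that best recovers the target direction, so it should remove much of that systematic error.

Do we have enough data to find it? We have about 160 and 260 trials per block. With two velocity components and offsets, we are fitting roughly 54 and 80 parameters, and each trial supplies many bins. Estimation error would have to rival the mismatch to erase the advantage, which is unlikely here. Holding out whole trials also keeps overfitting from flattering us.

Next, 33 ms counts are noisy, and the animal aims using slightly delayed feedback, so straight-to-target intent is only approximate. Both effects leave an error floor, with the delay mattering most close to the target. They affect both maps and should narrow the difference without reversing it. We just need to give both the same input, since a smoothed decoder output would have an unfair advantage over a single-bin fit.

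Finally, we should keep the direction of the inference straight. Our fit is optimised for target direction, so it could also beat an imperfect decoder by handling noise better. That limits what a win proves about the animal's internal model, but it does not upset the prediction when we assume the mismatch exists.

So we should expect lower held-out absolute angular error under the fitted map than under the decoder, in both monkeys and in most blocks. The fitted errors will remain well above zero, and the size of the improvement will depend on how large the mismatch is relative to spiking noise.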